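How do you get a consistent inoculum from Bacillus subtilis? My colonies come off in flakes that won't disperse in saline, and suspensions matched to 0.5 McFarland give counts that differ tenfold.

I'd stop suspending colonies and use a young, shaken broth culture. The flakes are cells bound in biofilm matrix, so turbidity tracks colony counts poorly.

1. Inoculate LB or Mueller-Hinton broth from a fresh plate and shake overnight at 30 °C.
2. Dilute 1:100 into 10 mL of warm broth in a 100 mL flask. Shake at 37 °C and 200 to 250 rpm to an OD600 of about 0.4 to 0.6, usually two to three hours.
3. Vortex for 30 seconds, with sterile glass beads if clumps remain. Let it stand for five minutes and take the upper suspension.
4. Adjust to a fixed OD600, such as 0.1, in room-temperature broth and use within 15 minutes. Avoid chilling it or leaving it unaerated for long, as B. subtilis can lyse.
5. Plate counts from three separate cultures to calibrate your dilution. Expect nearer 10⁷ CFU/mL at 0.5 McFarland than the 10⁸ typical of E. coli.

If counts still vary more than about twofold, check for chains under the microscope and harvest when they are shortest.

If your assay allows spores, they are the most reproducible option. Buy a suspension, or heat a washed, sporulated culture at 80 °C for 20 minutes, count it and refrigerate it in water, where it keeps for months.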